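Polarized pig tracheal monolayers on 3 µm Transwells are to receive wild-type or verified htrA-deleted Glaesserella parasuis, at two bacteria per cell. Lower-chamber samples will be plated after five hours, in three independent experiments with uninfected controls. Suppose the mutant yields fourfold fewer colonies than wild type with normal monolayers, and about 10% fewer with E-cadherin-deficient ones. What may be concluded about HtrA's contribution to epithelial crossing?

Lower-chamber colonies reflect the inoculum, crossing, multiplication, survival and plating efficiency. Because HtrA handles damaged envelope proteins, its deletion could lower counts without affecting passage. A fourfold deficit would require the mutant to fall two doublings behind within five hours, or to suffer equivalent losses.

The E-cadherin-deficient monolayers test that possibility. They receive the same strains in the same medium for the same time, so a general defect in growth, inoculum viability or colony formation should appear there too. Yet the mutant reaches about 90% of wild type, compared with 25% on normal monolayers. Dividing out the shared disadvantage leaves a roughly 3.6-fold deficit associated with the intact barrier.

That correction assumes that the disadvantage really is shared. Bacteria probably cross deficient monolayers earlier and spend longer in the lower chamber, but they can multiply on either side, so the total time available for growth is unchanged. A common growth ceiling could conceal a difference, but is unlikely after five hours from such a small inoculum. Alternatively, normal cells might selectively kill the stress-sensitive mutant. This would require much harsher conditions than those produced by the same cells lacking E-cadherin, and nothing given suggests a difference of that size.

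The supported conclusion is that HtrA promotes G. parasuis crossing of this epithelium and becomes largely dispensable when E-cadherin is absent. Slower growth is an unlikely explanation for the fourfold difference. The pattern fits HtrA helping to breach E-cadherin-dependent junctions, while the remaining mutant colonies indicate that some passage occurs without it. Direct cleavage of E-cadherin would need separate evidence, since removing that protein loosens the junctional barrier as a whole.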